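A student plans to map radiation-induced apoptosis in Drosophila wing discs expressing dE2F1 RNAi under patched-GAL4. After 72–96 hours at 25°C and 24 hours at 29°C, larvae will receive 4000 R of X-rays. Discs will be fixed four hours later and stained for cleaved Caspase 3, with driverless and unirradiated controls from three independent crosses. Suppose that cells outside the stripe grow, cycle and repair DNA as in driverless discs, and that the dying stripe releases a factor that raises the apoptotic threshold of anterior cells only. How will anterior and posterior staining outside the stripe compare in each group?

Cleaved Caspase 3 staining reports cells that have crossed the threshold for caspase activation and have not yet been cleared. Four hours after 4000 R, a wing disc normally has plenty of them, so a raised threshold should show up as fewer stained cells.

Could anything else thin the anterior signal? Killing a stripe of cells might alter proliferation nearby and so change radiosensitivity. That would matter in an uncharacterised disc, but you have specified normal growth, cycling and repair outside the stripe, which removes that explanation. Conversely, corpses from the stripe could hide protection, because patched-GAL4 is expressed on the anterior side of the compartment boundary. They should be concentrated in and beside the stripe, so they would matter only if you scored the whole compartment or its immediate margin. Mark the stripe and compare matching pouch regions clear of it, per unit area. Without any protective factor, both flanks would resemble those of irradiated driverless discs.

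In irradiated RNAi discs, you should therefore see less staining in the anterior than in the posterior, with the posterior close to the irradiated driverless level. Protection may be strongest near the stripe, depending on the factor's range. Irradiated driverless discs should show abundant, patchy staining that is broadly similar in both compartments. Both unirradiated groups should have only sparse staining on either side, with too little death to reveal a clear difference, although the stripe itself will stain in RNAi discs with or without irradiation.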